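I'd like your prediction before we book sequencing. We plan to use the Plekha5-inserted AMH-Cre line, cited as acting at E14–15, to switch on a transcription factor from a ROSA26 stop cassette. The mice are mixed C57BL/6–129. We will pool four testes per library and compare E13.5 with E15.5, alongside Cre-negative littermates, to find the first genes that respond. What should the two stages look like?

Your design places its "before" sample by someone else's date for the switch. A date of that sort is a latest possible start, since it depends on the stages inspected and the sensitivity of detection. When it comes from watching a gene product disappear, it also includes the time needed to clear that product.

You are switching a product on, so you have no old protein to wait out. Your factor could be working by E13.5, in which case the genotypes would already differ there. Subtracting that difference would discard some of the earliest responders, and the E15.5 list could be rich in secondary effects that you would mistake for direct ones.

This driver can activate a ROSA26 reporter in essentially all Sertoli cells by E12.5, and in a knockout the target protein can vanish about a day afterwards. Not every lab sees the same timing, and your cassette may recombine differently, so run a pilot.

Stain for the induced factor at E11.5, E12.5 and E13.5, sexing the youngest embryos by PCR because they have no cords yet. If litters are scarce, start at E12.5 and move earlier if it is positive. E11.5 is only a candidate negative until you have examined it. Then sequence the last stage without the induced factor and the first stage with it.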